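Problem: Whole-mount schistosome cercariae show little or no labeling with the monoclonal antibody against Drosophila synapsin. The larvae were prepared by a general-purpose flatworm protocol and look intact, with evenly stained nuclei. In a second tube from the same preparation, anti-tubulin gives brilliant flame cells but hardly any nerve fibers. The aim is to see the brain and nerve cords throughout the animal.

Check your protocol for Proteinase K, which probably digests the synapsin epitope. Even brief exposure often erases neural tubulin labeling while sparing flame cells, so their brightness is no reassurance. Although this resembles poor penetration, further digestion will not restore the nerves.

Start again with fresh cercariae and omit the enzyme. Fix for 2 hours in 4% formaldehyde, rinse in PBS with 0.3% Triton X-100, and permeabilize for 20 minutes in 1% SDS in PBS. Rinse, block and stain normally. Judge success by the cephalic neuropil and the cords of the head and tail.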